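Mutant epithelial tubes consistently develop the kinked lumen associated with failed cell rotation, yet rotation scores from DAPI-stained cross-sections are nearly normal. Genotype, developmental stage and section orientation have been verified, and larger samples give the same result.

The likeliest problem is that DAPI doesn't report the rotation you care about. It shows nuclei, which can reach their normal positions inside cells that never rotated. A ring of unidentified nuclei can also look identical before and after its cells move around the lumen, so larger samples won't help.

- Test the readout first. Stain existing material, including tubes scored as normal, for a membrane marker and an apical marker such as aPKC, using phalloidin as a quick first pass. Measure cell boundaries against an external landmark, blind to genotype. If this is the worm intestine, call each of int2 to int4 rotated only when both boundaries between its two cells have moved the same way around from the dorsal and ventral midlines.
- The failure may be local. A few unrotated cells could kink a tube yet vanish in an average. Take whole-mount confocal stacks and compare cells at the kink with those in straight regions.
- Rotation may be late. Cells could catch up after the lumen has deformed, which earlier stages would reveal.
- Rotation may really be normal. Uneven apical growth, faulty junction remodelling or abnormal luminal matrix can also produce kinks.

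I'd begin with whole mounts of about ten tubes per genotype, plus a known rotation mutant if available. If that control also scores normally by DAPI, the assay is at fault. If fixed samples remain ambiguous, track membrane-labelled cells live from before rotation, which also reveals reversed turns, and pursue lumen formation if their paths and timing are normal.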